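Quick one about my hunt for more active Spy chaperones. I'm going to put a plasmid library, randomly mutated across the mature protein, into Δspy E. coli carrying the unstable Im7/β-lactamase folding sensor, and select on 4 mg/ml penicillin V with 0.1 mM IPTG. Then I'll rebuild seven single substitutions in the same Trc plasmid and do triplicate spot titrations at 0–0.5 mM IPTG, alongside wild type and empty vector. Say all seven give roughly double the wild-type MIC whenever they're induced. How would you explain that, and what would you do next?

The sensor reports how much Im7/β-lactamase survives in the periplasm, so doubling the MIC means that your variants protect it better. My first question would be whether they simply accumulate to higher levels, but that is a poor fit here. The promoter, ribosome-binding site and signal sequence are unchanged, which leaves little room to improve translation initiation or export. Wild-type Spy also accumulates very well in the periplasm, so there is little degradation for a stabilising mutation to prevent. It would be surprising if seven different substitutions each raised its level substantially.

Your titration bears on this too. Extra protein should act like extra IPTG, with the advantage tending to shrink as Spy stops being limiting, whereas yours persists at every inducing level. Rebuilding the substitutions also excludes host mutations and changes elsewhere in the selected plasmids.

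The likeliest explanation is therefore that you have more effective chaperones, probably because they bind partly folded Im7 better or flex more readily around it. Next, I would purify the seven variants and wild type, running the periplasmic extracts on a gel along the way to record their levels. Compare them at equal concentrations for Im7 binding and for suppressing aggregation of unrelated clients, such as denatured aldolase or reduced α-lactalbumin. Then map the substitutions onto Spy's cradle. That will tell you how much activity each has gained, and whether the gain is general or specific to Im7.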